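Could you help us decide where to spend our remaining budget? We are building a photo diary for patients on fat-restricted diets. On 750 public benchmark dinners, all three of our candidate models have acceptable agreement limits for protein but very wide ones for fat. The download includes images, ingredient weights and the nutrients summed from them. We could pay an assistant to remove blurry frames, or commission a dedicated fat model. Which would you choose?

Hold the money until you have checked the benchmark. A few inflated oil or butter weights would wreck fat agreement for every model while sparing protein. Neither purchase would fix that.

1. Put the predictions aside. Screen every split's quartiles, SDs and extremes for impossible dinners.
2. Check ingredients against customary portions and their sums against the totals, even where dinner mass looks reasonable.
3. Consult the flagged images. Amend only independently evident mistakes, recalculating mass and all nutrients. Keep authentic large dinners, exclude irreparable ones from the amended copy, and document everything.
4. Rescore each model against published and amended labels. From d = prediction − reference, obtain MAE = mean(|d|), percentage error = 100 × MAE / each version's mean reference, and limits = mean(d) ± 1.96 × SD(d). Report both, counting amendments and exclusions.
5. Review the Bland–Altman plots and dinners all three models miss, without discarding any merely for being missed.

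Fund the fat model if the amended limits remain clinically too wide. Expect little from removing blurry test frames. The value of cleaning training images is unknown, so pilot it before paying.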